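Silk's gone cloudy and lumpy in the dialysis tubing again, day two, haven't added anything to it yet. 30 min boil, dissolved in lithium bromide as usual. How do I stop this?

The fibroin is most likely aggregating into beta sheet as the salt leaves, usually because it's too concentrated or too warm. Next time, dissolve at no more than 20% w/v (1 g of fully dry fiber per 4 mL of 9.3 M lithium bromide), and if you already do, dilute it with an equal volume of water before loading. Leave slack in the tubing, dialyze at 4 °C with slow stirring, and finish in about 48 hours. Don't squeeze or shake the bag, since shear and foam seed gelation.

The next suspect is the water, because low pH and metal ions both promote gelling. Use fresh ultrapure water, about 1 L per 12 mL of solution, changing it at 1 and 4 hours, that evening, and then morning and evening. Rinse the tubing well and keep ethanol away from it.

The other likely cause is incomplete dissolution or leftover sericin. Lithium bromide picks up water, so an old bottle can give you a weak solution, and it must be made up to final volume. After 4 hours at 60 °C, the silk should be clear amber with no strands. Degumming in 0.02 M sodium carbonate should remove roughly 25 to 30% of the dry weight, with three 20 minute rinses afterwards.

To tell these apart, inspect the solution before loading, as haze or strands at that stage point to dissolution or degumming. If it's clear, split it into a usual bag, a diluted cold bag, and a diluted cold bag in another lab's water. If all three fail, try new cocoons or a 45 to 60 minute boil, which gives shorter chains that gel less readily but make weaker materials.

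If today's batch is mostly liquid, spin it twice at about 9,000 g for 20 minutes at 4 °C, recheck the concentration by dry weight, and use it soon. If it's lumpy throughout, start again, as it won't redissolve in water.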